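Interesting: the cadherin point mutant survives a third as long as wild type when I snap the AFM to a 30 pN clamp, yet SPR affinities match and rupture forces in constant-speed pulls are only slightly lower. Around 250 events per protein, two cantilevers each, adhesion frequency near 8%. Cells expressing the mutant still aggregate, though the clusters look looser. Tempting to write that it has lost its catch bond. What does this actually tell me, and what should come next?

It suggests the mutant is less stable under load, but one force cannot show a lost catch bond. That requires wild-type lifetime to rise with force over a range where the mutant's only falls. A weakened or shifted catch bond, or a more force-sensitive slip bond, would also fit.

Your other results are compatible. SPR affinity reports unloaded equilibrium, and rupture force depends roughly logarithmically on off-rate, so a threefold change may shift it by only a few piconewtons. Looser clusters support weaker adhesion, provided surface expression matches.

Next, I'd clamp both proteins at about 10, 20, 30, 40 and 55 pN, aiming for 150 events each. Hold calcium and contact time constant, since both affect which dimer forms. Your 8% adhesion frequency is good, but two cantilevers leave room for calibration bias, so use at least four per protein and include an EDTA control. If this is a classical cadherin, W2A and K14E are useful references for X-dimer and strand-swap behaviour, respectively.

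Before collecting more, plot your existing survival curves by cantilever and compare one- and two-exponential fits, accounting for clamp settling time. The shorter mean could reflect fewer long-lived bonds. Also convert your constant-speed ruptures to off-rates and compare them with the clamp at 30 pN. If they disagree, one possibility is that the snap changes how the bond breaks, which you can test by slowing the rise to the clamp. For now, write that the mutation shortens lifetime about threefold after a rapid step to 30 pN without detectably changing affinity.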